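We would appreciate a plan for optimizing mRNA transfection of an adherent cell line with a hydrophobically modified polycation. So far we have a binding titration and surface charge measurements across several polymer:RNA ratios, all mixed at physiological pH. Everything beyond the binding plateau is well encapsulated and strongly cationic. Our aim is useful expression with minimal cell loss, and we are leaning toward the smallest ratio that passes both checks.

Let particle size guide the decision. Just beyond the binding plateau, these carriers can form aggregates even at potentials exceeding +40 mV. Such preparations can be more potent and more damaging than ones containing far more polymer, probably because they sink onto the culture.

1. Hold RNA constant and formulate at roughly twofold, fourfold and eightfold the plateau ratio.
2. Determine each diameter after your working complexation time, in medium as well if possible. Do this before predicting survival, and treat micron-scale readings as a warning.
3. Reformulate any oversized sample near pH 5.4 with the same ingredient amounts. Assay viability across all samples, including buffer and polymer separately. Smaller particles and healthier cells at unchanged composition implicate aggregation.
4. Follow fluorescent RNA at around 4, 8 and 24 hours, looking for the coarse spots and early uptake expected from settling.
5. Pick a dispersed, tolerated formulation by functional performance, trying increased polymer before acidification.

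This advice rests on sparse evidence, and free polymer can still be toxic. Any benefit from settling may disappear in suspension cultures or animals.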